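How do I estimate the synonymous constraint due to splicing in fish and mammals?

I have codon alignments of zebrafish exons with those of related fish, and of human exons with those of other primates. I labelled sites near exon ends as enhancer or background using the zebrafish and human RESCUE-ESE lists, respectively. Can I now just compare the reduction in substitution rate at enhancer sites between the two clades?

Check the labels first, because your estimate inherits their errors. Roughly nine-tenths of the zebrafish list is absent from the human list, and that portion is C-rich and A-poor. The list favours amino acids that are scarce near zebrafish boundaries, even though those boundaries look mammalian. You may be putting real enhancers into your background, which would shrink the apparent constraint in fish.

Compare the composition of shared and species-specific motifs with coding sequence and verified enhancers, many of which are A-rich. Next, regress each amino acid's frequency on distance over codons 2 to 34 from each exon end. Rank-correlate those slopes with how over-represented its codons are in each list. A credible list gives a negative value.

If the fish list fails, relabel both clades using the shared hexamers and then the human list, testing each the same way, since neither is established in fish. Only then calculate 1 − (enhancer rate / background rate). Distrust any clade difference that changes with the list.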